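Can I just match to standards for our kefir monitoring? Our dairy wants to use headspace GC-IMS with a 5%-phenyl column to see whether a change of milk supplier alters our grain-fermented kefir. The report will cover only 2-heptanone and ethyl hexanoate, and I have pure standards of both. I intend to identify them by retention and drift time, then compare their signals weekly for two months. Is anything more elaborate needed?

Ordinary matching will do for those two compounds.

The case that calls for more work in kefir involves acetic acid. On one setup, ethyl acetate and diacetyl between them reproduce three of its peaks, and the acid itself can fail to register at hundreds of mg/L. Laboratories differ on this, and it is not a built-in fault of your column type. If you ever add one of those compounds to the report, check all three standards on your instrument and compare kefirs of known acid content.

Your targets, however, are 2-heptanone and ethyl hexanoate. Both elute well after that group, so any overlap within it has no bearing on their identification. Here is how I would proceed.

1. Fix the sample volume, incubation time and temperature, gas flows and drift tube temperature. Use these settings throughout so that the weeks are comparable.

2. Run a blank to see what comes from the vials and the system.

3. Run a dilute standard of each target. Record its retention time and drift times, including both monomer and dimer peaks if they appear, since one compound can give several signals.

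4. Run the kefir and assign the peaks that agree with the standards in both dimensions.

5. Use a dilution series of each standard to confirm that your sample signals fall where the response still rises with concentration.

6. Measure replicate vials from each supplier's batches, integrating the same regions every time. Include a blank and both standards in each weekly session.

7. Compare the difference between suppliers with the normal variation between batches.

This job gives you no reason to heat the drift tube further, buy a polar column or order an acid assay. Keep your present method and start the weekly runs.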